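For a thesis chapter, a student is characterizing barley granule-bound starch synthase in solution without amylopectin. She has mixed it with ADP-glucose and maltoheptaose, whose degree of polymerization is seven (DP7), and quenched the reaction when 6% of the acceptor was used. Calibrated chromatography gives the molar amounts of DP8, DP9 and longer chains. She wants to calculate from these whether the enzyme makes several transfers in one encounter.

Begin with an enzyme that always releases its product. Chains of length n form from length n−1 and disappear by further extension, so

dc(n)/dt = k(n−1)c(n−1) − k(n)c(n),

where c is molar concentration and k is the relative rate at subsaturating acceptor.

Let the first product react r times faster than the acceptor. At small conversion x, it makes up approximately x of all chains. Second additions accumulate as the integral of rx, which is rx²/2. The fraction of products extended repeatedly is then F ≈ rx/2.

Poisson statistics set r to one and predict 3% for her sample. However, barley's activity nearly triples at DP8, so rebinding alone gives roughly 8%. The mechanism also appears to change there, making DP7 alone a poor probe.

Now allow the enzyme to continue after its first transfer with probability p. Even the earliest encounters then yield multiple additions, so F approaches p as x approaches zero. These relations determine the procedure.

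1. Measure initial rates on every available length at equal molarity to locate the jump, using subsaturating acceptor for the model's k values.

2. Most importantly, run an acceptor from DP8 to DP10 alongside maltotriose. Use 5 mM acceptor and 7.5 mM ADP-glucose.

3. Sample from a few percent conversion onward, allowing maltotriose several hours at 1 mg/mL enzyme so its products pass DP7. Reject samples after donor depletion, when ADP can drive reversal. Growing peaks below the starting length are a warning.

4. Integrate the equation for both acceptors and compare at equal glucose incorporation. Hold k constant beyond the measured range, then vary it.

5. Look for an early tail while the acceptor still exceeds its first product. Soluble starch synthase I provides a distributive control.

6. Extrapolate F on the long acceptor to zero conversion. A positive intercept supports processivity.

Report each length separately, expecting p to be about one half or less. The threshold is inferred from product profiles, which do not directly show retention.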